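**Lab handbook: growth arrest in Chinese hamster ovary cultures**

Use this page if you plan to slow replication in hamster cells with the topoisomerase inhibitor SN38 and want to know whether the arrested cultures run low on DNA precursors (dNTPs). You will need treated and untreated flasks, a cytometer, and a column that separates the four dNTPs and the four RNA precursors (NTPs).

Most people would begin by dividing each dNTP by total NTPs. In human cancer lines, however, SN38 can raise major NTPs two- to threefold per cell. Should hamster cells follow suit, an unchanged dNTP would look scarce.

1. Choose the gentlest dose that slows replication, to limit death.
2. Count cells that exclude a membrane-impermeant dye, because raw yields from dying cultures can deceive. In *Sulfolobus solfataricus*, hydroxyurea reduces yields and viability while three dNTPs climb relative to NTPs.
3. Record DNA content, since average pools depend on cell cycle stage.
4. Quantify all eight nucleotides in every extract. Reports from different labs conflict, so find out directly which ones move.
5. Work out NTPs per intact cell, which decides your denominator. Use dNTP/summed NTPs if that value is stable, and dNTPs per intact cell if it changes.
6. Judge shortage per intact cell. Steady or higher pools, or one modest dip, point away from general starvation. If any pool drops sharply, assay the supplying enzyme, ribonucleotide reductase.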